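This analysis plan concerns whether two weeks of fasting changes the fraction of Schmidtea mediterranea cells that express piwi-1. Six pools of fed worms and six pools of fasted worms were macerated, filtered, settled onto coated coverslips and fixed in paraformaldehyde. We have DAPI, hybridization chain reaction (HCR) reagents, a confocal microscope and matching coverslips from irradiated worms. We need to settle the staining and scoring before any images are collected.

Maceration has left the cells lying singly on glass, directly exposed to probes and hairpins. Special permeabilization matters in intact planarians, where buried cells label dimly and proteinase K improves their access without much brightening. There, 30 minutes in DEEP-Clear S1 at 37°C after bleaching improves both. These coverslips have no overlying tissue, and dissociated cells label well without S1, so we will use the ordinary HCR procedure for cells on slides.

All coverslips will be stained together and imaged at the same settings, in randomly chosen fields. We will segment nuclei from DAPI, exclude clumps and debris, and measure background-subtracted piwi-1 fluorescence in a narrow region around each nucleus. The positive threshold will be fixed using no-probe and irradiated controls before group identities are revealed. A blinded observer will check a subset of automated calls.

Each pool will contribute one value, its positive cells divided by all scored cells. We will report the difference between fed and fasted means with a 95% confidence interval, treating pools as the replicates.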